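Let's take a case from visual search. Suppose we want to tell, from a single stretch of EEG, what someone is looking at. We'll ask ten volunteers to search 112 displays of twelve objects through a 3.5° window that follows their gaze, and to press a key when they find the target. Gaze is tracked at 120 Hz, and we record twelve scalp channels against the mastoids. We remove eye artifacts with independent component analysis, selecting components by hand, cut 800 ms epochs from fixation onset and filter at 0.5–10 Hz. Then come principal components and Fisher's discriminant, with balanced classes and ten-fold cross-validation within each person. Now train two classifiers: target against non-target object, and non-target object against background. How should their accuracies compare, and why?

The comparison depends on what distinguishes each pair of fixations. The gaze-following window largely prevents objects from being identified in advance, so recognition is well aligned with fixation onset. A target is rare and task-relevant, and should evoke a large centroparietal P300 at roughly 300–600 ms, which fits both the epoch and the filter. Non-target objects and background both mean that the search continues. They differ mainly in smaller visual and object-processing responses, which are harder to detect in single trials.

Residual eye activity could help the first classifier, since the eyes tend to stay on a target but move on from other things. To explain its advantage, however, the residue would have to rival a P300 of roughly 5–10 µV or more. Independent component analysis should remove most of the large, spatially stereotyped ocular signal, and the 10 Hz cutoff strongly attenuates brief saccadic spikes. Twelve channels make the separation imperfect, but leftovers are unlikely to create or reverse the ranking.

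The key press also accompanies only targets, so motor preparation will fall within many target epochs, while non-target epochs will more often include responses to the next fixation. Both can add to the discrimination. They work in the same direction as the P300, so they leave the ranking intact, although the accuracy cannot be credited to recognition alone or assumed to hold without a response.

Target against non-target should therefore be clearly more accurate, mainly because of the large late response to finding the target, with some help from response-related activity. As rough estimates, it might reach 75–90%, while non-target against background might reach 60–70%, above the 50% chance level but limited by its subtler visual differences.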